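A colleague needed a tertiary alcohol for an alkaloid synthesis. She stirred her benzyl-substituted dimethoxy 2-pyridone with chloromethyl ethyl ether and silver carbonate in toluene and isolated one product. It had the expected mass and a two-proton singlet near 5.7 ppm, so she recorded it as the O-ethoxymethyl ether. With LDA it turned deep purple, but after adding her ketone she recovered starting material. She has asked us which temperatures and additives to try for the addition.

The protection needs reviewing first, because she probably has the N-isomer. Silver favours oxygen with ordinary alkyl halides, but with this reagent it can alkylate a methoxy pyridone entirely on nitrogen. That isomer has the same mass and a similar singlet. It can also turn purple with LDA yet give no adduct, presumably because its anion is too stabilised.

She should locate the protecting group's central methylene by carbon NMR. A signal near 91 ppm means oxygen, while 71–78 ppm indicates nitrogen.

If it is on nitrogen, she should redo the protection without silver. She can dissolve a trial portion of the parent pyridone in dry DMF at 0.3 M, add 2 equivalents of diisopropylethylamine, then add 3 equivalents of chloromethyl ethyl ether, a volatile carcinogen requiring a fume hood. After 3 hours at room temperature, she should add water, extract with ethyl acetate, check the crude ratio by NMR and separate on silica. The O-ether should predominate, although the precedent is narrow. Optimising the addition is worthwhile only once she has confirmed that isomer.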